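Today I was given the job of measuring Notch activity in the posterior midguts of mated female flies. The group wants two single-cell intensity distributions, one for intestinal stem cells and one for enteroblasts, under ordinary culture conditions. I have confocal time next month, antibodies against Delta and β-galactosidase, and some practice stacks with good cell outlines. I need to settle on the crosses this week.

The stem cells are the weaker population, so they decide my reporter. My reflex would be Su(H)GBE-lacZ, but it leaves their low baseline activity at background. One of my distributions would be mostly noise, and longer exposure is unlikely to rescue it. I need E(spl)mβ-lacZ, which generally shows weakly in stem cells and strongly in enteroblasts. If we lack it, I will request it or validate an mα or m3 readout. I cannot substitute m8, which also oscillates in stem cells independently of Notch.

I need three groups: reporter flies, reporter-free flies, and reporter flies with Notch RNAi under esg-Gal4 and temperature-sensitive Gal80. I will raise them at 18°C and move all adults to 29°C for up to a week, keeping reporter dosage equal in the two groups carrying it.

After staining for Delta, β-galactosidase and DNA, I will call small Delta-positive cells stem cells. Their Delta-negative neighbours with esg-driven GFP will be enteroblasts. Both express the reporter, so it cannot assign identity.

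Pilot guts will give me settings that lift stem cells clear of reporter-free background. If enteroblasts saturate, I will add a lower exposure and cross-calibrate using cells unsaturated in both. I will erode the three-dimensional masks to limit spillover, then take each cell's mean minus the median of matching reporter-free cells. Every value goes on the plot beside the controls, since an enteroblast threshold would discard the stem cell signal.

I expect knockdown to bring stem cells close to background. However, it also produces stem-like clusters and removes bright enteroblasts, so lost spillover could fool me. I must check that normal stem cells without bright neighbours carry signal too.

The evidence for this reporter is qualitative, so I will validate the measurements on my images and claim neither linearity nor an activity ratio. My legend will explain that stable β-galactosidase reflects accumulated transcription.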